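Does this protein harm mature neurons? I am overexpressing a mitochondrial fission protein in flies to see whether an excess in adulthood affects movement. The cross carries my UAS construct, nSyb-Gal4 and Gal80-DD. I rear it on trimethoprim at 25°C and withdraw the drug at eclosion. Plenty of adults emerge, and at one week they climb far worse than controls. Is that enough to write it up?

**Best answer:** You could be reporting developmental damage as an adult effect. At 25°C, trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4, and damaged flies can still emerge. Repeat the cross and its control on 1 mM trimethoprim at 18°C through pupation, then move new adults to plain food at 25°C. Check that day-1 climbing matches controls, and examine mitochondrial shape in larval and day-1 neurons, since a dark reporter can miss leak. The supporting evidence comes from a single RNAi line, so pilot this with your overexpression construct.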